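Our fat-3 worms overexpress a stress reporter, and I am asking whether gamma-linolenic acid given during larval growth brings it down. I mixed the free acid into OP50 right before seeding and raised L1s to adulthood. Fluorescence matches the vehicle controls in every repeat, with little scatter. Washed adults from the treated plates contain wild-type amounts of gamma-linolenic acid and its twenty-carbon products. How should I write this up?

Most people would start by reporting no rescue, and here that is right. A free acid added to bacteria at seeding can give a false negative, presumably through poor uptake, which normally calls for the methyl ester. However, your washed animals contain normal amounts of both the lipid and its products, so it arrived and was metabolized. You need not repeat the work with an ester. Present the treated-minus-vehicle difference and its confidence interval beside the lipid measurements, and conclude that restoring these fatty acids by larval feeding did not detectably lower the reporter.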